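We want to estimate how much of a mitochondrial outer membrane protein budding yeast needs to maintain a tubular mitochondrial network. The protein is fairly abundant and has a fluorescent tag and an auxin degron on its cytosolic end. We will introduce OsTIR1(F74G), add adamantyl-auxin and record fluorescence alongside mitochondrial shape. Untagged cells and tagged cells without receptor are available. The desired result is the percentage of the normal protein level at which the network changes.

Finding this threshold requires cells that start near the normal level and fall well below it. Both requirements depend on receptor expression.

1. Let the protein be made at rate s and lost with rate constant k. Then dP/dt = s − kP, so its level approaches s/k. Faster degradation gives both a quicker fall and a lower plateau.

2. Degradation requires a receptor to connect the target to the ubiquitin ligase. Extra receptor helps only while receptor is limiting, and the moderate ADH1 promoter already supplies enough.

3. Beyond that point, target and ligase may bind separate receptor molecules, reducing k and raising the plateau. This explanation is unproven, but the very strong TDH3 promoter can leave more target, so the threshold might never be crossed.

4. Receptor also causes some degradation without auxin. TDH3 can increase this, so cells might start below the threshold. Together, these effects make ADH1 the starting choice for OsTIR1(F74G).

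5. Fluorescence is background plus a term proportional to protein. Call the untagged signal B, the receptor-free tagged signal N and the experimental signal F(t). Basal loss is then b = 1 − (F(0) − B)/(N − B).

6. Add 0.5 µM adamantyl-auxin and sample at 0, 15, 30, 60, 90 and 120 minutes. The fraction of starting protein left is r(t) = (F(t) − B)/(F(0) − B).

7. Multiplying gives the fraction of the receptor-free level: (1 − b)r(t) = (F(t) − B)/(N − B). Plot mitochondrial shape against this value, remembering that shape may lag behind protein loss and that the degron itself can shift abundance.

8. A protein near the 80th to 90th abundance percentile can fall by over 95% within an hour. If it plateaus above 10%, compare ADH1 with weak RNR1 before adding receptor. Keep whichever leaves least target with acceptable basal loss. These expectations rest on a few proteins in W303 yeast, so verify them for this one.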